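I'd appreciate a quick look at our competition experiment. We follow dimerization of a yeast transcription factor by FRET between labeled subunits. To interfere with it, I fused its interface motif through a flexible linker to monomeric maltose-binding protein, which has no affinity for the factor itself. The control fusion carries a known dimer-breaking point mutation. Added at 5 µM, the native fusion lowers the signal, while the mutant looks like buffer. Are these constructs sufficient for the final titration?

They are sufficient. A point-mutant tail can mislead when it is attached to its own target, where enforced proximity makes up for lost affinity. I would recommend scrambling it in that case. Yours rides on a separate carrier that does not bind the factor, so it gets no such boost.

Titrate both fusions over the same range, keeping the labeled subunits and buffer constant. Let the mixtures equilibrate, correct for background fluorescence, and plot FRET against competitor concentration. A decrease confined to the native fusion supports specific competition.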